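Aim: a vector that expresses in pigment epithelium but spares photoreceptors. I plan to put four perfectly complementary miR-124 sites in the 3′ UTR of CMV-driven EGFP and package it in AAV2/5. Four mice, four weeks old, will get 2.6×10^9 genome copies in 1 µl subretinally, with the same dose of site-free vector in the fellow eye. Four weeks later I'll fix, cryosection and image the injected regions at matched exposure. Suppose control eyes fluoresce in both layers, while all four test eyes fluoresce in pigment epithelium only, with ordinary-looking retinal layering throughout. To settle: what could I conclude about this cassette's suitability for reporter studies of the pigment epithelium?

I expect this design to exploit a real difference, since miR-124 is abundant in retinal neurons and scarce in pigment epithelium. Still, I want to see whether anything done to these eyes could produce the same picture.

I start with the injection, which detaches the retina as well as delivering vector. Could damage or poor delivery explain the dark photoreceptors? They would have to be lost or missed in all four test eyes and in none of the controls. The layering is preserved, and green epithelium shows that vector reached the space that both cell types face, so that is very unlikely.

Next I consider fixation and sectioning. Aldehydes add autofluorescence, pigment epithelium contains fluorescent lipofuscin, and soluble EGFP can leak from poorly fixed sections. But eight-week-old mice have little lipofuscin, and background would extend beyond the injected region, whereas CMV-driven EGFP should be much brighter and confined to that area. Leakage or quenching would also affect the identically processed control photoreceptors, which remain green.

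Then there are the sites themselves, which might occupy enough miR-124 to disturb its normal targets. Perfectly matched sites favour cleavage and recycling of the silencing complex, and the complete loss of visible signal suggests that its capacity is not overwhelmed. Normal layering argues against gross harm, although it does not measure retinal function.

I would conclude that the cassette is suitable for pigment epithelium reporter studies at this dose, route and four-week time point. It retains epithelial expression while reducing photoreceptor EGFP below detection, most plausibly through miR-124. The photoreceptors are presumably still transduced, so the selectivity lies in expression. I would recheck it before using a much higher dose or a payload such as Cre, for which trace expression matters.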